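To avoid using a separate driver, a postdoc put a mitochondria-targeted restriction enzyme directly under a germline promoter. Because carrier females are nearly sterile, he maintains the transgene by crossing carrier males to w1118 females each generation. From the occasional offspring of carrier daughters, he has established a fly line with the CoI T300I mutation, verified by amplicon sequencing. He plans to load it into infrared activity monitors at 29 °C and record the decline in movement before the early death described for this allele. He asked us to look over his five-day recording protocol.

The telling detail is that w1118 females are the mothers in every maintenance cross. Whatever flies first carried the transgene, the mtDNA that he mutated came from w1118. The original T300I arose in the mtDNA of a germline driver stock, so dropping the driver also dropped that source of mitochondria.

This matters because the original genome encodes leucine at CoIII residue 109, an otherwise harmless variant without which T300I does not produce its known heat lethality. The w1118 that has been tested encodes proline, as most examined stocks do, and proline leaves the mutants with essentially normal climbing, ATP and lifespan. His monitors will probably record five days of ordinary activity. His amplicon cannot warn him, since it covers a different gene.

We advise the following order of work.

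1. Genotype CoIII 109 in the mutant and in his own w1118 culture. If the mutant is homoplasmic for leucine, he can skip to step 5. If it has proline, he should retain it as a suppressed comparison and remake the allele.
2. Compare the full mitochondrial coding regions of possible donors, drivers included, with the original mutant or its parent where available. He should select the original lineage or the closest match that is homoplasmic for leucine.
3. Cross females of that donor to his carrier males, and select from their carrier daughters. His construct can stay as it is. Crossing donor males to the existing mutant would achieve nothing, because mtDNA descends through mothers.
4. Establish lines from the escapers, keeping the donor or a silent mutant from that selection as a control.
5. Verify homoplasmy for both T300I and leucine 109, and backcross females of all lines to a common male stock.
6. Run one monitor at 29 °C before fixing the recording window. If mutants are still alive after five days, he should revisit CoIII before adjusting the instrument.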